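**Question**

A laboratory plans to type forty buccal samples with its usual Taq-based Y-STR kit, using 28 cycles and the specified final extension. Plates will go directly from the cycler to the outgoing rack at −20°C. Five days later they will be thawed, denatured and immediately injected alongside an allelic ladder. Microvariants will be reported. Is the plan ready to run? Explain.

**Model answer**

The products are held for days without removing the enzyme, which raises the possibility that the reaction continues and alters what is measured. In Taq reactions, a fully A-tailed allele can receive a second untemplated base, probably from remaining polymerase. The resulting peak is one base too long, can eventually displace the real allele, and could be reported as a microvariant.

That requires storage conditions in which the enzyme can still work, as it evidently can on a bench or in a refrigerator. These plates, however, spend the interval at −20°C, beginning directly after cycling. Prompt freezing prevents the addition for at least six days or so, which covers the five planned, and there is no further wait after thawing.

The plan is ready. Run it as written and call alleles against the ladder normally.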